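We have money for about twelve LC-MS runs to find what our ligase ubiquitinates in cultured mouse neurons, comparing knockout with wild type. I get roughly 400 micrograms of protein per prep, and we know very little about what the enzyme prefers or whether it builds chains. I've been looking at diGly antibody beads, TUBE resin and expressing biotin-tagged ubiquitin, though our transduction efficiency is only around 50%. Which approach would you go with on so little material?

I'd use diGly beads. They need no transduction, detect sites whether they carry one ubiquitin or a chain, and work with 400 µg, although at reduced depth.

1. Prepare four independent cultures per genotype. I'd treat all with 10 µM MG132 for two to three hours to preserve degraded substrates, accepting some loss of nondegradative ubiquitination.
2. Lyse in hot deoxycholate buffer with chloroacetamide, since iodoacetamide can mimic diGly. Digest with LysC and trypsin, clean up, and save 5% for total proteomes.
3. Enrich each sample with a small, equal amount of crosslinked antibody, roughly 30 µg.
4. If your facility supports it, label with TMT on the beads using the UbiFast method, then pool. Allow two runs for a pilot, two for the diGly pool and eight for the fractionated, TMT-labelled proteome. Otherwise, use DIA with three replicates per genotype, giving six diGly and six proteome runs.
5. Prioritise sites that fall in the knockout while the protein stays level or rises, then validate by rescue with active versus inactive ligase.

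TUBEs favour chains, so they're better for checking polyubiquitinated candidates by blot. Biotin-tagged ubiquitin is the fallback if diGly coverage is poor, as it allows denaturing washes, but only half your cells would contribute. If the pilot is thin, first try pooling preps to reach 1 mg per replicate.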